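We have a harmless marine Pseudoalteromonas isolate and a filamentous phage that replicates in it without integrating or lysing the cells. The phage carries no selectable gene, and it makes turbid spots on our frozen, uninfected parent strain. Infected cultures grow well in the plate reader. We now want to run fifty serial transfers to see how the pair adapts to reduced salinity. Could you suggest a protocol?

Growth curves from serial cultures come from whichever cells leave descendants, whether or not those cells inherited the phage. An unselected chronic infection can therefore fade behind healthy curves. With M13, adding about 1% uninfected ancestor per transfer can prevent this, but that amount is untested for your pair.

Begin with replicated pilot lines receiving, for example, 0%, 0.1%, 1% and 10% parent cells at every transfer, and run them for twenty or so passages. Grow the parent afresh from frozen stock in the experimental medium each time. For a fraction f and E transferred cells, add A = fE/(1 − f) parent cells, calculating cell numbers as density times volume.

Every five passages, place 2 µl of each line's filtrate on 0.7% agar seeded with the parent. Investigate blank spots by PCR of the culture, since phage genomes can linger without producing particles.

Adopt the lowest fraction that retains phage, because immigrants dilute host adaptation. Give uninfected controls the same addition, and continue testing every line through transfer fifty.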